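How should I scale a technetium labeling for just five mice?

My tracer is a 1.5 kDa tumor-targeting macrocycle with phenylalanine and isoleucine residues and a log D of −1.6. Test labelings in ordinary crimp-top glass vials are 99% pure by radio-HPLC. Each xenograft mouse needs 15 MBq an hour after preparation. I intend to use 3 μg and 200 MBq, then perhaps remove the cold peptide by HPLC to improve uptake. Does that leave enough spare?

Your biggest loss may come before the HPLC. With a few micrograms of a peptide like yours, more than four fifths of the activity can stay on plain glass. A negative log D describes the whole molecule and does not exclude sticky regions, while the 99% describes only the liquid you sampled.

Multiply starting activity by recovery, purity and the decay factor. Even at 20% recovery, you get 200 × 0.20 × 0.99 × 0.89, or 35 MBq, which covers two mice.

Make a larger batch in silanized glass and inject only part of it. To choose the size, run 5, 15 and 30 μg in silanized vials at your real volume, temperature and heating time, with one of your current vials as a control. Draw off each reaction and put both liquid and vial through the dose calibrator. The withdrawn activity, corrected for decay and divided by what you added, is your recovery.

Next, match activity to mass. The amount in nmol is 1000 × μg / molecular weight, so 15 μg gives you 10 nmol. MBq divided by nmol gives GBq/μmol, so 1000 MBq yields 100 GBq/μmol. That equals the molar activity of your miniature recipe, with five times as much peptide relative to the same wall.

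Hold off on stripping out the cold peptide. Tumor uptake can be highest with a moderate amount present, probably because it fills binding sites elsewhere. Removing it can roughly halve uptake, as can a large excess. Run biodistributions at low, middle and high molar activity, noting peptide mass per animal, because an optimum may not transfer between tracers or models.

Finally, pick a mass with repeatable recovery in your useful range and verify it at full activity. The four-fifths figure rests on little data, and silanized glass does not guarantee complete recovery. If your control vial recovers well, you can go on using that type.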